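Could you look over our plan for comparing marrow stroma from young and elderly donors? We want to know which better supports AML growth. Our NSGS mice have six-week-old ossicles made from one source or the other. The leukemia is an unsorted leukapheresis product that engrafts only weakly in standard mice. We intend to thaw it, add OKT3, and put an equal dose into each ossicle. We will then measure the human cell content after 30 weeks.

I would change the injection route. When OKT3 is the only T-cell control, placing unsorted cells in an ossicle can allow T cells to expand and cause graft-versus-host disease before a weak leukemia takes hold. You could lose animals early and mistake T-cell growth for stromal support. Intravenous cells reach established ossicles about as effectively without irradiation, and the pretreatment is more dependable by that route.

Your ossicles are ready. Mix the leukocytes with OKT3 at 1 µg per million cells, wait 15–30 minutes, and deliver 0.4–1.0 million intravenously without washing. Keep the dose equal across groups, and add a group without ossicles.

Monitor health regularly and bleed monthly. Score engraftment at 1% or more human CD45-positive cells carrying CD33, CD34 or CD14. Score CD3-positive cells separately, and increase welfare checks if they reach 1%. Compare the stromal sources using leukemia in individual ossicles, rather than total human cells.

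Support for this approach is limited and varies between laboratories. Confirm in a small cohort that your product stays free of T-cell expansion.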